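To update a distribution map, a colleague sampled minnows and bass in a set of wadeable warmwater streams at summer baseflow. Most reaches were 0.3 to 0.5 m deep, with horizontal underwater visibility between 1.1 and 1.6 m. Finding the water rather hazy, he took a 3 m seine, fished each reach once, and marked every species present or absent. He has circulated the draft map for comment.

Reaching for a seine in hazy water is customary, but it assumes that the net is unaffected by haze. In fact, declining clarity lowers detection by seining as well as by snorkeling. For open-water minnows and bass, snorkeling often gives two to three times as many detections, though sometimes the two are about even, and it can stay ahead near 1 m of visibility. Depth up to roughly 0.4 m also helps a snorkeler while doing nothing for the seine. Many absences on this map may therefore be false, and I recommend resurveying as follows.

1. Measure horizontal visibility on arrival. Snorkel if it exceeds 1 m and the targets swim openly and can be recognized underwater.
2. Cover 100 to 200 m in good daylight, heading upstream at about 2 m per minute through all wadeable habitat. Use one observer, or two in lanes in wider channels. Walk slowly and scan the bed wherever a mask will not submerge.
3. Survey every reach at least twice that season, and record clarity, depth, velocity and temperature.
4. Use both methods at some reaches, snorkeling before the net disturbs them. This matters because the evidence covers only a few species.
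5. Fit an occupancy model with logit detection depending on species, method, the four measurements and depth squared. Allow the species, clarity and depth effects to differ by method.
6. Calculate the chance of missing an occupied reach as (1 − p)^k, for detection p and k independent visits. As an illustration, two visits miss 9% at p = 0.7 and 49% at p = 0.3. Inspect the intervals, and add visits or another method where misses remain likely.

Keep capture gear for visibility below 1 m, very shallow water, or identifications needing specimens. Snorkeling may offer no gain for darters and other hidden fishes, and this advice does not rank it against electrofishing or larger seines.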